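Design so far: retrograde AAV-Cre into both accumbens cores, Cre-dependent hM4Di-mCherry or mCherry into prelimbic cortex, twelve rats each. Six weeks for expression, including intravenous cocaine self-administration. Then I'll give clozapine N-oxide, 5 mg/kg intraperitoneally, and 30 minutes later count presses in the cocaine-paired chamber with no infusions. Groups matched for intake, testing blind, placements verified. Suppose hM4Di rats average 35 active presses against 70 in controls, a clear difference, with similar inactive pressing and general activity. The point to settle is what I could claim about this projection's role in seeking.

Cre restricts hM4Di to prelimbic neurons that project to the core. Both groups receive clozapine N-oxide, so effects of the drug or its clozapine metabolite alone are controlled, and similar inactive pressing and activity argue against motor impairment. Might inhibition be too weak at this dose? That would matter for a null result, but pressing has halved. Incomplete silencing would, if anything, understate these neurons' contribution, and it means the remaining presses cannot be assigned to other pathways.

I could claim that inhibiting prelimbic neurons projecting to the accumbens core reduces context-associated cocaine seeking by about 50%, so their activity is needed for its full expression in this test.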